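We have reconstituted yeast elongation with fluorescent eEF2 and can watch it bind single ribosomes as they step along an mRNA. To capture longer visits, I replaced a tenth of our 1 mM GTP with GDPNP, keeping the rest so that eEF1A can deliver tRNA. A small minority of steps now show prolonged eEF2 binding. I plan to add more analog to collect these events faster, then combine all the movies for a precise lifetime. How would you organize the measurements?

A dwell distribution carries two separate pieces of information: how often stalls begin and how quickly they end. Extra analog may alter both. Bacterial EF-G seems to escape by exchanging GDPNP for GTP while bound, so analog-rich mixtures make its stalls several times longer. That mechanism is inferred, and eEF2 needs its own test before you pool anything.

1. Prepare GDPNP:GTP at 1:9, 1:1 and 3:1, keeping their sum at 1 mM, and include an analog-free control.

2. Budget using τ ≈ τ0(1 + R), where R is that ratio. Estimate τ0 from your present movies and allow a twofold margin, since this guide is unvalidated.

3. Record for several minutes, with a bleaching lifetime near ten times the longest expected stall. Faster bleaching can hide the trend.

4. Fit step-to-departure times to two exponentials by maximum likelihood, independently for each mixture, censoring unfinished events.

If only the slow fraction increases, a shared lifetime is reasonable. If the slow lifetime increases too, without fluorescence gaps suggesting protein replacement, exchange is supported. In that case, report each mixture separately.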